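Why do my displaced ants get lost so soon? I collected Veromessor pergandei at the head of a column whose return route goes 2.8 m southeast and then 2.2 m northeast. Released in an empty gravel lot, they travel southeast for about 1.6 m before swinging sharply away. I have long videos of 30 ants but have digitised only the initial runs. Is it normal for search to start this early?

They may still be following the route. This species can change to the next leg's direction on unmarked, unfamiliar ground, apparently prompted by path integration. Expect that change at roughly 40–80% of the distance to the corner, a range that includes your 1.6 m.

Digitise the rest, starting a fresh segment whenever an ant turns more than 60° and keeps to it for 20 cm. Take bearings from each segment's beginning. For the second segments, find the mean resultant length r and calculate the Rayleigh statistic, 30r². Above roughly 3, you have evidence of a common direction.

Then look at the mean's 95% confidence interval. Northeast supports retracing, whereas northwest suggests a return to the release point. To exclude direct homing, place your route map's capture point on the release point, calculate atan2(eastward offset, northward offset) from each turn to the mapped nest, and run a paired circular comparison with the observed bearings.

Score search where directions become scattered. Few colonies have been examined, so yours needs this check.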